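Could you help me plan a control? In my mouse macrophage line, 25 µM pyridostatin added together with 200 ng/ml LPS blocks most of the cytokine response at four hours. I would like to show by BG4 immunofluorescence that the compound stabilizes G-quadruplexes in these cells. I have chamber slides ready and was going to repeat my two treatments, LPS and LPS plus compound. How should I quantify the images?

Those two treatments could make a working compound look inactive. When LPS arrives with or ahead of pyridostatin, the BG4 increase can vanish even though co-treatment still blocks cytokines.

Build your slides around vehicle versus 25 µM pyridostatin for four hours, with no LPS in either chamber. Quantify BG4 per nucleus, then divide the treated average by the vehicle average in each of three independent runs. Ratios that consistently exceed one support stabilization in your cells. They do not tell you that G-quadruplexes stay elevated during stimulation.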